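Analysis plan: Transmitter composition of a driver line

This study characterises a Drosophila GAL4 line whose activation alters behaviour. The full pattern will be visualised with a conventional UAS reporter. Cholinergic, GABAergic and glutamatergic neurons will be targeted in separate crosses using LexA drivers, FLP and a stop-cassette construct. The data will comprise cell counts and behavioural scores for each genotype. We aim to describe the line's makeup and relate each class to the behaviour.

Composition will be measured within the parent genotype. For each animal, we will divide reporter-positive cells carrying a transmitter marker by all reporter-positive cells, using GABA immunostaining and in situ hybridisation for ChAT and VGlut.

We will not divide intersection counts by the parent count or subtract them from it. Intersections use a different reporter and may label cells outside the counted pattern, inflating fractions and shrinking remainders. The error can be large, but evidence is limited and supports no general correction.

To assess our line, we will count all four genotypes under matched conditions and sum the three intersections. An excess over the parent beyond counting error will indicate overlap, outside labelling or both. Equality will not be treated as proof of nesting. GABA staining of each intersection will assess purity and overlap. We will also compare positions, projections and brightness, and examine controls lacking FLP.

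If staining in the parent fails, we will report only separate counts with genotype, spread and sample size. Behavioural effects will be assigned to populations named after their drivers, with possible contributions from outside cells acknowledged.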